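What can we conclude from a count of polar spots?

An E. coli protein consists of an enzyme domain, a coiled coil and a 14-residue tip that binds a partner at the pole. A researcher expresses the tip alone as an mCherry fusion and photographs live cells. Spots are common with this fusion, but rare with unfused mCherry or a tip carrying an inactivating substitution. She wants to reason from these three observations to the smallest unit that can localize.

A quick verdict of "the tip is sufficient" would credit the tip with any help supplied by its tag. To see why, consider how a spot forms.

A spot is visible when enough molecules stay at the pole to outshine the cytoplasm. A weakly binding tip soon leaves. When two are joined, one can hold on while the other rebinds. The coiled coil could provide that connection naturally, and mCherry, which appears to self-associate weakly, could provide it accidentally.

There are thus two models. In the first, spots require only a working tip. In the second, they require a working tip and added pairing. Both predict diffuse signal when the tip is absent or inactivated, so her controls cannot separate them. They disagree when the tip is intact and tag pairing is removed, and that dictates the experiment.

1. Remove tag pairing by using superfolder GFP with lysine or arginine at 206. Verify that the original valine has been replaced.
2. Restore pairing in two separate ways, with alanine at 206 and with N149Y. Hold the linker and fusion end constant, so agreement points to dimerization.
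3. Exclude other explanations by imaging each free tag and confirming that the full-length protein localizes with the monomeric tag.
4. Because association rises with concentration, compare intact fusions at similar abundance.
5. Calculate f = cells with foci / all fluorescent cells, from about 100 cells in each of three cultures.

A high f with the monomer means no added dimerizer is required, though the tip might self-associate. A high f only with dimerizing fusions, given diffuse free tags, means the tip is sufficient when dimerized. That predicts rescue of the monomeric fusion by a leucine zipper, which she should test. A high f only with mCherry leaves an unexplained tag dependence.

This mechanism is inferred from sparse evidence. The comparison establishes neither the native oligomeric state nor function, and each needs its own assay.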